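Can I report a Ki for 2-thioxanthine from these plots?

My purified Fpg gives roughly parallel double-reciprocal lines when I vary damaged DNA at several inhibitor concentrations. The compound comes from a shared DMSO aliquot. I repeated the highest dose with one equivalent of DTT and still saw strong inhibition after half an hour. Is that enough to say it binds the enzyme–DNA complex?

Best answer: People normally fit an uncompetitive model and take failed DTT rescue as excluding oxidation, but irreversible zinc-finger damage can produce both observations. Suppose DTT halves a zinc-loss rate of 0.1 per minute. By 30 minutes you still lose 78%, against 95% without it.

Your biggest issue is that aliquot. The inhibitory species is a disulfide formed in DMSO, and the thione itself does nothing at 400 µM. Get an LC-MS trace and compare freshly prepared reduced compound that has never touched DMSO.

Next, watch the zinc leave. Put 5 µM enzyme and 100 µM 4-(2-pyridylazo)resorcinol in pH 7.5 HEPES without EDTA, add your inhibitory doses, and monitor 500 nm for an hour. Run vehicle and no-enzyme blanks, plus zinc standards with and without inhibitor. Fit A(1 − exp(−kt)), expecting about one zinc per enzyme if the finger is attacked. Compare rates without reductant, with your DTT and with five equivalents of TCEP.

If zinc escapes, use non-reducing mass spectrometry to look for an internal disulfide (minus 2 Da) or an adduct (thione mass minus 2 Da). Hold off on the Ki.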